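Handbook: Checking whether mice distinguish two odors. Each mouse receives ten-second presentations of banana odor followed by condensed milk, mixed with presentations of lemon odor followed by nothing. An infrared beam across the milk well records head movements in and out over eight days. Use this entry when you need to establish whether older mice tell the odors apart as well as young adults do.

Beam records come from mice that anticipate milk in different ways. One waits at the well, another pokes repeatedly, and another simply gets there early. Habits also change with practice and between batches, so dwell time alone can make a capable mouse look impaired.

1. Calculate pokes, percentage dwell time and ten seconds minus first-poke latency for every trial, so that each style registers. Give inactive trials zeros, and fix a latency rule for mice already at the well.
2. Z-score each measure within each mouse across both odors and all days, because separate scaling would erase learning.
3. Run principal component analysis on each mouse's three columns without odor labels, so that its own behavior sets the weights. Orient the first component toward approach.
4. Inspect loadings and curves, because the component can follow daily drift.
5. Average scores by mouse, odor and day. Test age × odor and age × odor × day in a mixed ANOVA, since these interactions compare discrimination.
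6. Report all three raw measures too. Age differences confined to them suggest changed style. Evidence for this scoring comes from one laboratory, so check that it tracks each mouse's clearest measure.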